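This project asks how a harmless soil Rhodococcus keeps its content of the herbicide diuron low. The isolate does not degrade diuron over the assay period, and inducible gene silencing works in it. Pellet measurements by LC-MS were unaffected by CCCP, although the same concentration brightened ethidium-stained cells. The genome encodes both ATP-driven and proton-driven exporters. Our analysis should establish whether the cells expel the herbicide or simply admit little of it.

One compound's accumulation can stay flat under a CCCP dose that raises another's, even when a proton-driven pump is involved. Substrate differences or assay conditions may be responsible. Support for this comes from very limited mycobacterial work, so we will test our isolate directly. We will match cell density and timing between assays, record any remaining null as "no detectable CCCP effect," and retain both exporter classes.

Each candidate will be silenced alongside a non-targeting control. Cultures will then be split, with one half fixed in 4% paraformaldehyde for an hour to stop pumping. To validate fixation in this organism, ethidium controls fixed at 2% must lose their CCCP response yet still reveal a known wall defect.

Diuron content will be the pellet signal divided by the product of initial medium signal and optical density, after internal standard correction. Across independent cultures, we will estimate silenced-to-unsilenced ratios separately for live and fixed halves. An increase confined to live cells supports efflux, provided uptake does not depend on metabolism. An increase in both suggests greater permeability without excluding efflux.

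Finally, we will express guide-resistant active and inactive transporters at similar levels. Only the active version should lower diuron content if pumping matters.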